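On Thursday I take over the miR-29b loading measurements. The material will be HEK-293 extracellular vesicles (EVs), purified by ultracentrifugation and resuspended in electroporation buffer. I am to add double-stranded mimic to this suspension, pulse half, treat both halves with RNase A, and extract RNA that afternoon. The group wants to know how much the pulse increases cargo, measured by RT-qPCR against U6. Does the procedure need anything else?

RNase leaves a misleading background when EVs are electroporated on antibody-coated beads, because mimic adsorbs to the beads and partly survives cleanup. That is the setting that calls for blocking with poly(A) carrier RNA.

My EVs come from the ultracentrifuge and stay free in suspension, so there are no coated beads to hold mimic. RNase alone is adequate for free EVs, and carrier would lower measured loading in these unfrozen samples. I'll leave it out, digest both halves as planned, and report U6-normalized miR-29b in the pulsed half relative to the unpulsed half.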